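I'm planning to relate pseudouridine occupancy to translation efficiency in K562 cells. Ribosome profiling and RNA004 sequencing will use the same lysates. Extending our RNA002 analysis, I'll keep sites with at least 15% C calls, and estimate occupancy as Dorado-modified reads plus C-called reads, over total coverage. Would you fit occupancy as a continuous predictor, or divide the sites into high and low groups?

Mismatched culture conditions often spoil these correlations, but using the same lysates takes care of that.

Before choosing a fit, look at what your predictor is made of. Part of it is a misreading that served as a proxy on previous equipment. When newer equipment seldom misreads the target, selecting on that proxy loses real examples, and unrelated sources can make up more of what remains.

For you, the proxy is C in place of U. Fully pseudouridylated sites can fall far short of 15% on RNA004, while variants and mismapped reads still supply Cs. Your filter could remove heavily modified sites, and your sum could inflate doubtful ones. Either fit might then miss a real relationship or describe a spurious one. The picture isn't uniform across labs, so test both signals on paired modified and unmodified oligonucleotides. Include mixtures, since accuracy at partial occupancy isn't established.

Remove the C calls from both the filter and the sum. Exclude variants, and use as your denominator only reference-matching reads that Dorado classifies as modified or canonical, requiring at least 20. From the modified fraction, subtract the false-positive rate of the same centred 9-mer in identically processed, unmodified in vitro transcribed RNA. Keep sites at 20% or above, and fit that adjusted value continuously if the mixtures support it. Then repeat the fit on a high-confidence subset, restricted to sites independently supported in K562.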